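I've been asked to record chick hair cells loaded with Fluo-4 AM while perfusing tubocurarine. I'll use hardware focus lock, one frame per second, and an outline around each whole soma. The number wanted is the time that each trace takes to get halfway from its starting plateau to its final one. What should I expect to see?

Focus drift would be the obvious fear, but the lock takes care of it. More interesting is that my outline lumps together compartments, and a static one makes any fractional change look smaller. The upper soma does carry persistent puncta, probably organelle-trapped dye, even after brief, cool loading. That is why the size of the fall, roughly half after tip links break, must be measured in the lower half of the cell.

But I'm reporting a time. Steady light raises both plateaus and their midpoint equally. A trace falling from 100 to 50 crosses 75 at the same moment that one falling from 200 to 150 crosses 175.

So I expect a shallow decline to a fairly bright floor, with its half-time unaffected by the puncta. I'll keep the whole-soma outlines and read off the midpoint crossings.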